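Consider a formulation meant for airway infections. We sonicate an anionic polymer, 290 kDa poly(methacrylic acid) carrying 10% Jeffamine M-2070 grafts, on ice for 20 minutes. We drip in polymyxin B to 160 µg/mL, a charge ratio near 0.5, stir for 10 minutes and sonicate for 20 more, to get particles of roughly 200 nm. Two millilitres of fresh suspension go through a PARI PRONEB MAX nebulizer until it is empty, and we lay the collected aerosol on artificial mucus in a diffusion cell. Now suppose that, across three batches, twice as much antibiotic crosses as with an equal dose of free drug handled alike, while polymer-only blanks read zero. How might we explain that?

Polymyxin B begins as a small peptide with about five positive charges. At a charge ratio near 0.5, taken as an excess of polymer charge, much of it binds the polyacid, while the Jeffamine grafts form a hydrated, PEG-like coat. Cold sonication should leave the peptide largely intact, and no separation step discards unbound drug, so both arms enter the nebulizer with about 320 µg.

Some then remains in the cup, even when it seems empty, and some escapes collection or sticks to surfaces. Free polymyxin adsorbs readily, so the polymer could simply improve delivery to the mucus. However, droplets carry dissolved drug and 200 nm particles alike, and explaining the whole result would require the free arm to deliver only half as much. Adsorption at 160 µg/mL is more likely to cost roughly a few to ten percent. Losses can be proportionally greater in the dilute receiver, making recovery there worth checking, but they too would need to approach half.

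In the mucus, free polymyxin binds strongly to anionic mucin, and to DNA if present, leaving much of it behind. Complexed drug has its charge masked. A 200 nm particle diffuses roughly a hundred times more slowly than the peptide in water, so the advantage must come from avoiding that binding. Salt and mucin may also loosen the complexes, allowing drug to finish the journey on individual polymer chains or alone. At the final measurement, the zero blanks exclude polymer being read as antibiotic.

The likeliest explanation is therefore a real gain in transport, because the grafted polymer shields polymyxin from capture by mucus. Assaying the collected aerosol and running a mucus-free cell, where the advantage should vanish or reverse, would confirm this. The result does not itself show that intact particles cross or that the transported drug is immediately active.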